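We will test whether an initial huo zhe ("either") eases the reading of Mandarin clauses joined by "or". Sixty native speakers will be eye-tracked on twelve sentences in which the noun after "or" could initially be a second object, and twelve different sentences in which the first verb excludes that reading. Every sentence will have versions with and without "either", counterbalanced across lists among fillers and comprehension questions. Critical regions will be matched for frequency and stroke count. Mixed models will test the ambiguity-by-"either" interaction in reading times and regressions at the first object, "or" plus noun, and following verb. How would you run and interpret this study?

Your strongest comparison is each sentence against itself, with and without the initial huo zhe. The two sentence sets differ in wording, but their fixed differences in difficulty drop out of that comparison. What matters is whether anything else changes the size of the cue's benefit between sets.

One candidate is repetition. The initial huo zhe is the same word as the later "or", so it could speed that region through priming alone, and it also shifts the text along the line. Both sets get the same repetition and shift, however. To create an interaction, these would have to act quite differently across matched regions, which is unlikely, especially at the following verb.

The other is how the control verb excludes the object reading. If it does so through meaning, readers may briefly try the noun as an object and reject it. The cue could then help the controls at the noun, so they need not be a cost-free baseline there. That could flatten or reverse the interaction in that region, but the difficulty should be largely over by the following verb, where the ambiguous sentences are only just being resolved.

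I would run it as planned, with two lists giving each reader six sentences per cell. Norm the nouns as objects, keep critical regions away from line edges, and include fillers where "or" really joins nouns. Analyse first-pass time, go-past time and regressions, with cue slopes for participants and items.

Expect little interaction at the first object. A similar benefit in both sets at "or" plus noun shows facilitation, though prediction and repetition could both contribute. A larger benefit for ambiguous sentences at the following verb is the key evidence that readers anticipated a clause and avoided misanalysis. An extra benefit for controls at the noun would fit the same account.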